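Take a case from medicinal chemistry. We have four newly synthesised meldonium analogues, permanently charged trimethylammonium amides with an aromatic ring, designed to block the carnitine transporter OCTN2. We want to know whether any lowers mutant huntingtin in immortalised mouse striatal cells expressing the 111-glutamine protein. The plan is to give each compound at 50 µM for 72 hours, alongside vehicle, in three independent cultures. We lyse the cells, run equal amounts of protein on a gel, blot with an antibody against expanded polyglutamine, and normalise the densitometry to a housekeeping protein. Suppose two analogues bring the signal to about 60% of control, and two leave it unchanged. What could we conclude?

My first thought is that three days at 50 µM might simply make the cells sick, and stressed cells can cleave huntingtin while a housekeeping band holds steady. But equal loading corrects for cell loss, and dead cells largely leave with the medium. Losing 40% of the signal this way would take substantial injury among the attached cells, which should show in their appearance and protein yield. Small, polar quaternary ammonium compounds with one aromatic ring and no long greasy tail are poor detergents, so I think that unlikely.

Could the compounds disturb the measurement itself? They have no obvious reactive group to modify polyglutamine, and washing, denaturation and electrophoresis separate them from the protein before it meets the antibody. The solvent, lysis buffer and membrane are shared with the vehicle samples, so I see no reason for them to single out two analogues.

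I would conclude that two analogues lower soluble mutant huntingtin by about 40% in these cells at this dose and time, while the other two show no detectable effect. They are reasonable hits for a dose-response series with viability measured alongside. The blot does not establish that OCTN2 blockade is responsible or that normal huntingtin is spared.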